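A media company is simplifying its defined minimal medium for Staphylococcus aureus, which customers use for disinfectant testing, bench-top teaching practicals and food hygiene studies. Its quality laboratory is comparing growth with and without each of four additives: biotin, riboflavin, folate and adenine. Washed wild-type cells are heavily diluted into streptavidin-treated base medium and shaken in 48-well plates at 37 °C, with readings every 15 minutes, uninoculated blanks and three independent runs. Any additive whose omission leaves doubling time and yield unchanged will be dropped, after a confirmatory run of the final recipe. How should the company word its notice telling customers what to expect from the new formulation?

The comparison should give a reliable answer for the conditions it covers. Washing and heavy dilution make carry-over an unlikely explanation for continued growth, streptavidin deals with trace biotin, and the confirmatory run will catch additives that are dispensable singly but not together. Leftover streptavidin could bind the added biotin, but a normal supplement would probably exceed its capacity. Staphylococcus aureus can generally make riboflavin, folate and purines, and many strains can make biotin, so several additives may well go, with biotin the least certain.

The greater risk lies in turning that result into a promise of unchanged performance. Every measurement comes from shaken cultures at 37 °C, whereas teaching practicals may sit unshaken at room temperature and food hygiene studies often run cooler still. Nutritional requirements can change with temperature and aeration. Biotin is a plausible example, since it supports fatty acid synthesis and cells must remodel their membranes in the cold. A pathway that supplies enough at 37 °C might then fall short, giving a long lag or poor yield. This is only a possibility, but further runs at 37 °C cannot exclude it. Equal growth also does not establish equal disinfectant susceptibility, or equal behaviour in other strains.

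The company should add a comparison of the old and new recipes in unshaken culture at about 20 °C to its confirmatory run, retaining any additive that proves necessary there. The notice should then claim only what was measured: "This medium no longer contains [additives]. With strain [name], doubling time and final yield matched the previous formulation in shaken culture at 37 °C. In unshaken culture at 20 °C, [result]. Growth may differ with other strains or conditions, particularly at lower temperatures, and disinfectant susceptibility has not been assessed. Please compare both formulations before transferring a validated method."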